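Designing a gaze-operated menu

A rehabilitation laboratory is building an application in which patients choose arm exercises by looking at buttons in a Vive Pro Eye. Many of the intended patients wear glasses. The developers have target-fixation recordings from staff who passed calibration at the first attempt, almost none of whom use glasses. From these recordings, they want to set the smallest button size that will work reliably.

Buttons sized from these recordings will probably be too small. Glasses degrade accuracy and precision, so the pilot must include wearers, and accepting only first attempts tends to lose them. Their frames can trap the headset's rubber light shields against its lenses, obscuring the infrared illuminators without always obscuring the picture.

Collect the missing data with a headset warmed enough to remain free of condensation. Bend the bottom flaps downward during every fitting, confirm that they stay clear, and calibrate with glasses worn. Treat failure as a cue to remove the headset, inspect flaps and fog, and fit it again. These measures usually suffice, though they lack controlled testing, so note who remains untrackable.

Next, display head-fixed targets across the menu's area at its depth. Ignore each target's first half second, and calculate the mean and standard deviation of angular error over the next second, separately for each eye. Size the buttons to accommodate the wearers' errors, allowing more room toward the corners and expecting occasional misses of several degrees.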